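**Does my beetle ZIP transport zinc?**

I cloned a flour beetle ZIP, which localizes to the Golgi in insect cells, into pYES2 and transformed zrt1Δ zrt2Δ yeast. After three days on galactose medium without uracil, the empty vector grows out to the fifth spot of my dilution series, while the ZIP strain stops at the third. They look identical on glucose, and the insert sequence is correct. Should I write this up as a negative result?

**Best answer**

Repeat the spotting on galactose containing TPEN, and see whether the ZIP strain recovers. Until then, your result is unresolved. A working Golgi ZIP sends zinc into the cytosol, and that can apparently be too much even for an uptake mutant. Your growth defect may be the activity you were looking for.

1. Pour galactose plates with no additive and with 20 µM TPEN, and put both strains on each. Cut the dose if the vector grows badly. Do not substitute EDTA, which mostly limits external zinc, whereas TPEN gets into cells.
2. Compare the gap between strains on the two plates, and insist that the ZIP spots themselves get stronger. A weakened control closes the gap too. True rescue is telling because withholding zinc from zinc-poor yeast should not ease the burden of making a foreign protein.
3. If you have spare plates, include 3 mM ZnCl₂, since lower amounts may show nothing. Poorer growth backs up TPEN rescue, but by itself it could be two separate stresses, and it need not place the protein at the cell surface. Better growth would suggest Golgi depletion. If neither additive matters, you still have no verdict.
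4. Check both zinc pools in induced cultures against the vector. Transport should dim a ZRT1 promoter-luciferase reporter, which falls as cytosolic zinc rises. It should also reduce alkaline phosphatase activity, a proxy for secretory zinc. Read p-nitrophenyl phosphate hydrolysis at 405 nm with equal lysate protein. A drop does not show that depletion caused the weak spots.

With rescue alone, write "consistent with zinc transport into the cytosol." Zinc sensitivity and two lowered readouts make that firmer. The pattern rests on indirect evidence from one transporter, and TPEN binds other metals, so consider zinc add-back and a transport-dead mutant. Localization in yeast needs its own experiment.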